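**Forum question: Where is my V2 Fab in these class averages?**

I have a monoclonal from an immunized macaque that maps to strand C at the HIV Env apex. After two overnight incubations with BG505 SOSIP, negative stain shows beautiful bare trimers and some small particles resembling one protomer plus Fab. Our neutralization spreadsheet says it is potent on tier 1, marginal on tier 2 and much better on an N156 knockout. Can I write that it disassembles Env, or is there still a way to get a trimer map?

**Best answer:** Try a trimer lacking the N156 glycan before you write that. This glycan helps hold the apex shut, and your antibody works better without it. It may need occluded-open Env, whose protomers swing outward while staying assembled, with V3 still covered by V1V2. A tightly closed antigen would hide the epitope everywhere except on loose protomers. Removing N156 can take bound trimers from invisible to obvious.

1. Start with the antibody profile. Your tier preference, strand C dependence and knockout result all fit. Canonical apex broadly neutralizing antibodies favor closed Env and usually need N156, so this would not help them.
2. Reconstruct those small particles and align the map with closed and occluded-open trimer models. Look for clashes with neighbors in the closed model only.
3. Introduce N156Q, keeping the other stabilizing changes. Leave N160 alone, since losing it can weaken binding.
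4. Test PGT145 binding before purification. PGT145 affinity plus size exclusion works for CH505 N156Q with a chimeric gp41, E64K and A316W. In BG505, however, N156D nearly eliminates PGT145 binding and gives more non-native particles, and that does not tell us how N156Q will behave. If binding is weak and 2G12 binds, consider 2G12 affinity plus size exclusion.
5. Confirm intact trimers by EM before any Fab goes in.
6. Start with 10 µg of trimer and 36 µg of Fab in 100 µL overnight at 22°C. Dilute, fix in 0.08% glutaraldehyde for five minutes, quench with Tris, concentrate and stain.
7. Compare the new map with both models, and check that your Fab-protomer map fits with the same epitope and angle.
8. Image the parent with Fab to test the glycan's role, and the mutant alone to look for spontaneous opening. Bound structures cannot separate captured from induced opening.

The evidence is limited to a few macaque Fabs at low resolution, and strain may matter too. If BG505 fails, change background and repeat the quality checks.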